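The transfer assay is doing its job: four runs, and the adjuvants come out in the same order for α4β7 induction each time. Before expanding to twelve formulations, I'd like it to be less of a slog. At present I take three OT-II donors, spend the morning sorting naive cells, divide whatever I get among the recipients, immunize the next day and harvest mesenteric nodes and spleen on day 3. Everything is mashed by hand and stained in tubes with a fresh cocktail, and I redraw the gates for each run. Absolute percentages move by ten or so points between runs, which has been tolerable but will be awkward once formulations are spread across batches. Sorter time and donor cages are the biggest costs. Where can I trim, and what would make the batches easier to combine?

Drop the sort and give every recipient the same number of cells. Dividing up the yield changes precursor frequency between runs, and larger OT-II transfers can raise the day 3 α4β7+ fraction in mesenteric nodes. That could explain some of your drift, so check whether your high runs had the most cells per mouse.

1. Use magnetic negative selection for naive CD4 cells from pooled spleen and nodes. Check an aliquot for CD44, CD62L, Vα2 and Vβ5, and dose by actual naive OT-II count.
2. Try 5,000 and 50,000 cells per recipient with a weak and a strong adjuvant, since the dose effect may vary by adjuvant. Fix on the smallest dose that gives enough events. A donor usually yields a few million, so one may cover a batch.
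3. Include the same weak and strong reference adjuvants in every run. Test each formulation in at least two batches, with two or three mice each time, and analyze with batch as a blocking factor.
4. Drop the spleen if your existing data show that it adds nothing to the ranking. Mashing only the nodes is quick.
5. Stain in 96-well plates with one master mix from reserved antibody lots. Keep making it on the day unless you've validated storage.
6. Use bead-standardized cytometer settings and one gating template, checking the α4β7 boundary against naive host CD4 cells.

Before expanding, compare sorted and enriched cells once at the fixed dose with your two references. If the separation holds, switch. If memory cell contamination blurs it, enrich first and follow with a short sort. You can also apply the template to your four old runs today to see how much drift came from gating.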